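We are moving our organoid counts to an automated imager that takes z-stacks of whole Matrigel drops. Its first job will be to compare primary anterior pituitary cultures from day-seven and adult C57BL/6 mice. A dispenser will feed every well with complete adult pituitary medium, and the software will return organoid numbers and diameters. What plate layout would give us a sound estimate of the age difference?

Give half the wells a different medium. The complete recipe depresses neonatal formation without detectably affecting adults, so even perfect imaging would understate the gap. Split at least three independent preparations per age between complete medium and supplemented serum-free base with just RSPO1 (200 ng/ml), EGF (50 ng/ml), SB202190 (10 µM) and cholera toxin (100 ng/ml). Seed equally, measure each suspension's SOX2-positive fraction, and scan on the same day before passaging. Export yields per seeded cell and per seeded SOX2-positive cell for both media, and take your main estimate from the four-factor wells.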